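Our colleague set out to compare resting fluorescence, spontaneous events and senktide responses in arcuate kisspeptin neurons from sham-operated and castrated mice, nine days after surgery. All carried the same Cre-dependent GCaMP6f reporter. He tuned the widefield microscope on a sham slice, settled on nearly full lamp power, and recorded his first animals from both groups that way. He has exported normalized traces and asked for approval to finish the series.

Pilot the strongest senktide challenge in both groups before recording any more animals, and inspect the raw pixels. Slices from castrated mice can be several times brighter between events, so light suited to shams may saturate their responses. A constitutive promoter, similar-looking protein levels and an unchanged event rate would not exclude this. Normalized traces can disguise clipping, and any clipped peak measurements need repeating.

For the resting comparison, he should first capture every slice under identical, nonsaturating conditions. He should subtract background, use event-free frames and account for cells sharing slices and animals.

For events, he may need separate light levels. With exposure and gain constant, he should bring baseline histograms together, beginning with their 90th percentiles beneath roughly 30% of the camera maximum. He should measure each power, check peaks and bleaching, and detect events in (F − F0)/F0 relative to each cell's noise. A larger resting value, F0, will reduce normalized amplitudes.

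The expected size of the brightening is uncertain, and his common-setting images will establish it for this preparation.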